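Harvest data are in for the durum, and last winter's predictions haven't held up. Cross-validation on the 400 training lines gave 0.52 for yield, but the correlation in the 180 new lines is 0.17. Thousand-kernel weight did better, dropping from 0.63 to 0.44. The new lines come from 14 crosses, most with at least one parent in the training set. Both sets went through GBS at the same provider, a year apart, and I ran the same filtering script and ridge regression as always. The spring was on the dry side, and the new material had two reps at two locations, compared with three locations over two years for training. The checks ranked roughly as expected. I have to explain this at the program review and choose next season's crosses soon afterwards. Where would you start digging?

My best bet is that cross-validation was optimistic, and a small trial in a dry year lowered yield's correlation further. Kernel weight holding at 0.44 argues against a wholesale genotyping failure. I'd check these in order:

- Random folds reward having siblings and seasons in common. Rerun leaving out whole families and predicting one year from the other. If yield falls to 0.2 or 0.3, that is your realistic benchmark.
- The new yields may be noisy or reflect different adaptation, even with sensible checks. Fit spatial effects, then divide each set's correlation by the square root of its heritability. If the gap closes, noise explains it. Otherwise, examine each location and whether heading date drove yield.
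- Separate GBS runs can yield different markers or allele coding despite identical scripts. Compare SNP overlap, allele frequencies and a joint PCA, and recall both together if they disagree.

For the review, report 0.17 with its 95% interval, roughly 0.02 to 0.31 and wider allowing for families, beside the revised benchmark and results within and between crosses.

For crossing, retrain on all 580 lines with trial effects, giving less weight to thinly tested lines. Choose parents on those updated values, spread them across families, and retest the best 30 or so, so you can drop weak crosses next year.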